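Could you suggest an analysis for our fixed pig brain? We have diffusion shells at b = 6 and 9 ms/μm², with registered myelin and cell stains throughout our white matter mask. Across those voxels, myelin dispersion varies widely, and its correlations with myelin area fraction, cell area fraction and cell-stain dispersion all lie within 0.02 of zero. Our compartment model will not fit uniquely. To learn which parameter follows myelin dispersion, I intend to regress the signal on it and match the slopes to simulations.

Go ahead with the regression on myelin dispersion alone. That approach misleads when dispersed voxels also hold less myelin, since the slope then inherits a shift in spherical mean and resembles extra-axonal space replacing axons. Your dispersion is uncorrelated with the other metrics, so adjustment would barely move its slope.

Regress each shell's l=0 and l=2 invariants on centred dispersion, keeping the intercept as the baseline. Multiply the slopes by dispersion's 0.1th to 99.9th percentile range to get Δy, and resample voxels for its covariance C.

Next, simulate about 20,000 parameter sets appropriate to fixed pig tissue. Nudge each parameter, trading fractions in pairs, to learn the derivative's mean μ and covariance Σ given the baseline. Evaluate Δy ~ N(aμ, a²Σ + C), integrate over positive and negative sizes a, and normalise across candidates.

Finally, check the winner's predicted pattern by eye and by chi-squared distance, since the probabilities only rank the options offered. If it fits, report it as the best single-change explanation.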